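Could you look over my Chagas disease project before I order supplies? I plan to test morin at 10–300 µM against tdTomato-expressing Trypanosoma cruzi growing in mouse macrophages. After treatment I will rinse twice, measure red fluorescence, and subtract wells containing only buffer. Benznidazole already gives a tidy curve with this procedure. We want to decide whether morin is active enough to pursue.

Taken at face value, that plate could lead you to discard an active compound. Morin is a flavonol aglycone, and in macrophages it can add red background from the upper tens of micromolar. Rinses and buffer blanks may leave this in place, concealing parasite loss. Your benznidazole curve cannot rule that out.

Order chamber slides and base the decision on counts. Infect and dose them alongside the plate, fix, apply Diff-Quik, and score 200–500 macrophages per culture under oil. Your index is percent infected × mean amastigotes per infected cell. Fit 100 × (1 − treated index/vehicle index) by nonlinear regression for the IC50.

The evidence is limited and comes from Leishmania, so find your own cutoff by reading rinsed, uninfected macrophages at each morin dose. Reject fluorescence wherever they exceed vehicle variation or infected wells grow brighter with dose. Fit the remaining points only if they straddle 50% inhibition.

Finally, measure host CC50 over the same exposure. If CC50/IC50 is around 1 or lower, morin may simply be harming the macrophages.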